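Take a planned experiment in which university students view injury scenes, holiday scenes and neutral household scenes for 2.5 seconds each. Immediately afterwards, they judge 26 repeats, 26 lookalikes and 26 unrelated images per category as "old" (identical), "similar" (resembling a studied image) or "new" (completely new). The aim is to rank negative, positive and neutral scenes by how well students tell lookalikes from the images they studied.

In young adults tested immediately on scenes, "new" answers to lookalikes favor neutral images, while "similar" answers favor emotional ones, even though ordinary recognition hardly differs. The reversal is clear for negative against neutral and weaker for positive against neutral. A single score therefore gives a ranking that the other overturns, and the evidence does not yet single out the better one.

For every student and category, calculate both P(similar | lookalike) − P(similar | unrelated) and P(new | lookalike) − P(new | repeat), where P is the proportion given that answer. Report them with all response proportions and recognition, P(old | repeat) − P(old | unrelated).

Negative and positive scenes do not swap places, but only the "similar" score separates them, favoring negative. More arousing lookalikes also draw more "similar" answers, so before crediting unpleasantness, obtain independent arousal ratings for all images and compare high- and low-arousal halves within each emotional category.

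Where the scores agree, proceed. Where they disagree, state that the order depends on scoring, and try a forced choice between each studied image and its own lookalike, with fresh students, before ranking those categories.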